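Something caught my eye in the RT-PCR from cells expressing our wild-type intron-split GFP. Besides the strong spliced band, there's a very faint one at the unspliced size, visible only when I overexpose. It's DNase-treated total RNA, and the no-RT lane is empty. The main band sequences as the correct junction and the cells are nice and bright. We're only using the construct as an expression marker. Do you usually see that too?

Yes, that's normal. Total RNA includes newly made nuclear transcripts that haven't been spliced yet, and a strongly expressed construct often gives a trace of unspliced product. Your empty no-RT lane argues against plasmid carryover, and the correct junction and bright cells show that the marker is doing its job. Carry on using it as it is.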